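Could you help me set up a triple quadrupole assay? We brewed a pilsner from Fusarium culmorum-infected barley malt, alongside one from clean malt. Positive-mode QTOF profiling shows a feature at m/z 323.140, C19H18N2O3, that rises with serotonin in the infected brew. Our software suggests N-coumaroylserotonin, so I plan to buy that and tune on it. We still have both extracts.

Choose the transition from your pilsner's own MS/MS spectrum. In such beer, this feature can resemble coumaroylserotonin and rise with serotonin, yet give cinnamoyl at m/z 131.050 instead of coumaroyl at 147.044. The extra oxygen then sits on the amine half, leaving the precursor unchanged, so tuning on the standard could miss your marker. Evidence across malts is thin, so check which ion you have. If it is 131.050, optimize 323.1 → 131.05 on the infected extract. Then spike in coumaroylserotonin, also monitoring 323.1 → 147.04. A separate peak excludes that identity.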